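To watch the machinery of neurotransmitter release assemble, researchers tag two of its three proteins and measure energy transfer between the tags. When the untagged third protein is cleaved, release stops, but the terminals remain hotspots. The tagged pair probably still associate, which is enough for the signal and insufficient for release.

The general difficulty is that a measurement may confirm one prerequisite while another has failed. Success inferred from it is then too high.

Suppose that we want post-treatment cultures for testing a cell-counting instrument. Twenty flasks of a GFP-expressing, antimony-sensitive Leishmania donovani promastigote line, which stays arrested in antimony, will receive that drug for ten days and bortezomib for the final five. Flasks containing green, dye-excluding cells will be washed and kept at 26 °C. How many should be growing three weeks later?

The green, intact cell matches the glowing terminal: it meets a prerequisite, while renewed division, like release, requires more. Predicting growth in every flask that passes the stain would overbook the instrument. The resemblance is one of logic only, since the reason these cells fail is unknown.

Under this regimen, quiescent promastigotes can look viable by both measures yet mostly fail to regrow, whereas a resistant line that stains far worse can recover reliably. If all twenty flasks pass, provisionally expect four or five to grow. That estimate comes from limited experience with such lines, and cannot be deduced from the analogy.

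Before booking, pilot this line and schedule beside antimony-only controls. Inspect weekly for motile, multiplying cells, confirm positives by passage, and base the forecast on the fraction regrown at day 21, with its binomial interval.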